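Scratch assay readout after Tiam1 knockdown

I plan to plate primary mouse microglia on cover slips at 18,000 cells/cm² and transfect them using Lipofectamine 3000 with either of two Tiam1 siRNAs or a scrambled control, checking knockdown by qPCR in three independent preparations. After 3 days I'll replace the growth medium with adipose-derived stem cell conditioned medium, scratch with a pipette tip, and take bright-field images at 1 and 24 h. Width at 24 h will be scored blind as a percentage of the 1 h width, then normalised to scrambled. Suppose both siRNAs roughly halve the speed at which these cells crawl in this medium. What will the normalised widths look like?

A scratch narrows as cells crawl inward, so halving their speed roughly halves the distance closed. Altered division or survival could also affect closure, but primary microglia turn over slowly, and modest changes in number over 23 hours would contribute little beside a twofold change in speed.

Both siRNAs should therefore give **normalised widths above 1**, by similar amounts. If scrambled cells close a fraction f of the gap, the ratio is roughly (1 − f/2)/(1 − f). For example, 40% control closure leaves widths of 60% and 80%, giving about 1.3, while 60% closure gives about 1.75. The width doubles only when controls close about two-thirds of the gap.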